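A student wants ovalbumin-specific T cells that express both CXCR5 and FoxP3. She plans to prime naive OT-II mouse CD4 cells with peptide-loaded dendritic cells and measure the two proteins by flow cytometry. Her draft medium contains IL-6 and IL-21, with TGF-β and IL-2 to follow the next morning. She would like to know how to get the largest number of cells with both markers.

**1. Which medium should she try first, and why?**

She should supply 5 ng/mL TGF-β, anti-IFN-γ and anti-IL-4 as priming begins, and no further cytokines. With plate-bound stimulation, this makes approximately 40% of the cells double-positive. Her draft works against that in three ways: IL-6 plus IL-21 removes nearly all FoxP3, added IL-2 inhibits CXCR5, and TGF-β arriving a day late induces FoxP3 with barely any CXCR5.

**2. Can she count on the same yield with dendritic cells?**

She cannot, because the recipe is established for antibody-coated plates. She should test it in replicate alongside a version lacking TGF-β and three versions with a single change: IL-2 at 40 ng/mL, anti-IL-2 at 10 µg/mL, or her IL-6 and IL-21.

**3. How should she choose among them?**

She should count double-positives at day 3.5. That identifies the most productive medium, though it reveals neither the reason nor whether the cells suppress. If all resemble the TGF-β-free wells, she checks that cytokine's activity and timing. Otherwise she uses the unsupplemented recipe unless an addition consistently beats it.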